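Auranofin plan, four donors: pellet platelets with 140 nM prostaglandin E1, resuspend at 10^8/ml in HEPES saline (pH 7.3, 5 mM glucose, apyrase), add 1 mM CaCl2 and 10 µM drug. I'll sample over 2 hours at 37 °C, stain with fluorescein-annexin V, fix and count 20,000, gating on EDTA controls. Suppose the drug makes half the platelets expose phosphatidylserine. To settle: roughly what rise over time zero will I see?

Time zero doesn't account for what two hours at 37 °C does by itself, so some of your rise could come from incubation. But you pellet with prostaglandin E1, supply glucose and remove ADP with apyrase, and phosphatidylserine exposure needs either sustained high cytosolic calcium or apoptosis. Unstirred platelets in this buffer should drift by only a few percentage points, as a rough estimate. They would need to drift by tens of points to distort your result. A vehicle tube at two hours will measure that contribution.

The other possible loss is bound annexin, which comes off if calcium is removed. Your 1 mM is adequate for strongly exposing platelets, and staining before fixation is the right order. Keep calcium in the stain and fixative, ideally about 2 mM, and this should cost you little. The EDTA controls then give a suitable negative gate.

You should see the annexin-positive fraction rise by roughly 45 to 50 percentage points, from a few percent at time zero to about half of the platelets, with nearly all of that rise due to auranofin.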